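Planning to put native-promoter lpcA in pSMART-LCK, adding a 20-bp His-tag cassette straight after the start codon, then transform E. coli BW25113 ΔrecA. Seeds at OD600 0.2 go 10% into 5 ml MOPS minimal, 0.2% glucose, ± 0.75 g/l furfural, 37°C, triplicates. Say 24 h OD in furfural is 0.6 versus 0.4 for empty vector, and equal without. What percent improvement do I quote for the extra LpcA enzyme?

Following the route from plasmid to enzyme, the native promoter should make the transcript, and ribosomes should initiate at the usual start codon. They then cross your 20-base insertion, which is six codons plus two bases. Unless the junctions restore a multiple of three, they enter lpcA in the wrong frame and will probably soon reach a stop codon. The product would be an unrelated peptide, possibly carrying the histidines, with no LpcA activity. Slippage or downstream initiation might rescue a trace, but you could not assume a useful amount. The chromosomal gene still supplies normal LpcA in both strains, so ordinary growth would not reveal the mistake.

That leaves the question of where the extra OD could come from. Compared with empty vector, your strain carries additional DNA, extra promoter copies that could bind regulators, and a transcript that is translated abortively. With a low-copy vector and an intact gene, I would consider those less likely explanations than enzyme activity. Here the intended enzyme is missing, so such effects, or a difference between the host clones, become the leading candidates. Equal growth without furfural does not exclude them, because both cultures may have reached the glucose-limited plateau by 24 hours, whereas a modest difference in lag under furfural could produce 0.6 versus 0.4.

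You should not quote any improvement for extra LpcA from this construct. The arithmetic gives a 50% higher 24-hour OD, but that would describe a strain carrying a frameshifted insert. Check the designed sequence across both junctions, rebuild with an in-frame cassette such as 18 or 21 bp, and confirm the sequence and full-length tagged protein. Then repeat with fresh transformants, keeping the frameshifted version as a control. An advantage over both that control and empty vector is what you could credit to the enzyme.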